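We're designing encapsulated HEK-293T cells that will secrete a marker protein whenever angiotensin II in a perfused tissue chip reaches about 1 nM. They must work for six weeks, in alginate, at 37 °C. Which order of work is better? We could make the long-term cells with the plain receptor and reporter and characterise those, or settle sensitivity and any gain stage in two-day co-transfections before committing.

Best answer: Your second route uses a stand-in that holds its genes differently from the final product. Shortly after DNA delivery, neighbouring cells can contain very different numbers of copies. That scatter probably upsets the balance among a circuit's components, so a threshold measured in the stand-in needn't carry over.

Here the stand-in is the co-transfected well, and the threshold is the very thing you want to engineer. With this receptor in HEK-293T, transient cells can need upwards of a hundred times more ligand for a half-maximal response than cells with the receptor integrated. That figure shouldn't be exported to other sensors, but for yours it could make 1 nM seem undetectable. You would then commit to a gain stage that the capsules may not need. Optimising plasmid amounts is no dependable escape, since the scatter survives it.

Take the first route, and let the EC50 of a selected pool guide the decision on amplification. Use separate Sleeping Beauty transposons for receptor and reporter, and select for about ten days, starting from 5 µg/mL blasticidin and 2.5 µg/mL puromycin if those are your markers. Expect most of the improvement without cloning. Give the pool 1 pM to 10 µM ligand for about 24 hours, fit the curve, and see whether output near 1 nM is graded and more than three standard deviations above the vehicle mean. Then sort clones for the permanent line, and verify your choice with an antagonist, in perfusion medium and across passages. Add gain only if the stable cells can't meet your threshold.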